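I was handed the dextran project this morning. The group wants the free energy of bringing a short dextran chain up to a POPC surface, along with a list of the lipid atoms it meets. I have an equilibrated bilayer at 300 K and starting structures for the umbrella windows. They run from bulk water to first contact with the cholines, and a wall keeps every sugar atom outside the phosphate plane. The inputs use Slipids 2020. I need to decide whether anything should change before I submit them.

An umbrella profile is assembled from restrained runs, so it reflects the surroundings those runs visit. Mine visit only water and outer headgroups. If they reached the esters, I would check upper-chain order and whether the sn-1 ester lay deeper than sn-2, because the 2020 release degrades both and the original would probably serve better. With the wall in place, dextran touches only the region that the update improves. I will keep the inputs, run the windows, check histogram overlap and convergence, and calculate the profile and contacts as usual.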